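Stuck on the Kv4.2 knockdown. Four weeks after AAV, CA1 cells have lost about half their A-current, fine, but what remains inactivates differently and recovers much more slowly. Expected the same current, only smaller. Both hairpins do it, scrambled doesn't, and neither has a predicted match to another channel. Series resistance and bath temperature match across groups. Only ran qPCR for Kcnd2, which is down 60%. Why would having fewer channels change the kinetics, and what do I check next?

My best bet is that you've changed the mix of channels carrying the current. Removing Kv4.2 gives more weight to Kv1.4, which recovers over seconds rather than tens to hundreds of milliseconds and may also be upregulated. A close second is loss of auxiliary subunits. KChIPs depend on Kv4.2 for stability and, like DPP6, speed recovery, so the remaining Kv4 channels may have fewer partners. Either would happen with both hairpins.

First, fit your recovery curves with two exponentials and compare absolute amplitudes. An unchanged slow component alongside a smaller fast one suggests simple unmasking. A larger or new slow component suggests compensation or altered Kv4 complexes.

Then record with and without a Kv4 toxin such as heteropodatoxin-2, extending recovery intervals to 10 seconds and using modest test steps, since block weakens with depolarization. If the slow current survives, suspect Kv1.4. If the toxin-sensitive current itself is slow, blot microdissected, transduced CA1 for Kv4.2, Kv4.3, KChIP2, KChIP3 and DPP6. Use protein here, because qPCR would miss degradation.

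For a mixed current, report the toxin-subtracted component. If a KChIP is down, test whether adding it back restores recovery. If neither fits, rescue with hairpin-resistant Kv4.2 to confirm specificity, and record at two weeks to see whether the kinetics change after the amplitude falls.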